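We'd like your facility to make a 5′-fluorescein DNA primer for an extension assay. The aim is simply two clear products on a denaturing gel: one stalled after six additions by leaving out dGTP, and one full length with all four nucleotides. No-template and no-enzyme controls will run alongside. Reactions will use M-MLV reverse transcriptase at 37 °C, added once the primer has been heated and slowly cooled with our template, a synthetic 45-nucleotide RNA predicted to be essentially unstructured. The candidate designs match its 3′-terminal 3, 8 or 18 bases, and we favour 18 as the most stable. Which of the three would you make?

The fluorescein sits on the primer's 5′ end, so every band on the gel will be primer, with or without additions. Its first job is to stay on the RNA after cooling. Three base pairs will not hold at 37 °C, and eight would be marginal and dependent on sequence, so either could leave much of the label unextended. Eighteen should anneal well and give the enzyme a good length of duplex to grip. With an essentially unstructured template, there is little competing folding to displace it.

Once bound, the primer could be extended or lose its template. Ordinary M-MLV reverse transcriptase has RNase H activity, which cuts RNA in a hybrid, but that cutting occurs behind the growing end and leaves the labelled DNA intact. The enzyme also has no proofreading exonuclease to shorten the primer. Any RNA that primed on itself would give an unlabelled product, and any extension of primer folded on itself would show in the no-template control.

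An 18-base primer leaves 27 template bases to copy. Without dGTP, synthesis pauses at the first template C, which for your intended six additions is the seventh base beyond the primer, giving a 24-nucleotide product. With all four nucleotides, it runs to 45. Some misincorporation past the stall or an untemplated addition at the end is possible, but faint neighbouring bands would not obscure two products so far apart.

Finally, the products have to leave the RNA and separate. A longer hybrid is harder to melt, but the full-length duplex would be the same whichever primer you used, and normal heating in formamide before a urea gel should release it. Strands of 18, 24 and 45 nucleotides resolve easily on a denaturing polyacrylamide gel, and all carry the same dye, with the no-enzyme lane marking unextended primer. Nothing along this route gives the shorter designs a useful advantage, so I would make the 18-base primer.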